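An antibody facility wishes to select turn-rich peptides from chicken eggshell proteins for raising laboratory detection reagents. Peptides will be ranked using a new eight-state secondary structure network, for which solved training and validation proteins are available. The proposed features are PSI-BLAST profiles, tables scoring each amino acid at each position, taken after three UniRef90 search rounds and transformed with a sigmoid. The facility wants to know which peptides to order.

**How could the features affect the order?**

The ranking inherits the network's mistakes. In SecNet, a convolutional predictor of the same eight states, a third-round profile yields nearly two percentage points less accuracy than the first two rounds combined. A sigmoid lowers its accuracy by approximately half a point. If the new network follows suit, extra wrong labels could promote unsuitable peptides.

**What should the facility build for comparison?**

It should search a subset of its solved proteins for three rounds and retain every profile. The main challenger consists of the 20 raw log-odds columns from round 1 alongside the 20 from round 2. Models should be trained on this stack, on round 1 and on round 3, each with and without the sigmoid.

**Which model should rank the peptides?**

The best recipe has varied between laboratories, so local validation decides. The facility should repeat training with a few seeds and resample the same validation proteins in a paired bootstrap, enlarging the subset if noise obscures a useful difference. It should then order peptides ranked by the clear winner, or by the cheapest of the tied leaders.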